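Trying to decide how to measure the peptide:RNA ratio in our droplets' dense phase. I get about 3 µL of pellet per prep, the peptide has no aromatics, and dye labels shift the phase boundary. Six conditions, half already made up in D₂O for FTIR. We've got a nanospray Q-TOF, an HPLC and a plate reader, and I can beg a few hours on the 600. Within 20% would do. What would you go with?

I'd dissolve the pellet and measure the peptide by HPLC at 214 nm and the RNA by A260. The backbone absorbs at 214 nm, so you need no label, and 20% is comfortably achievable. Both numbers come from one solution, so the pellet volume cancels out.

1. Spin at the incubation temperature, remove and keep the supernatant, then spin again and take off the last traces. Don't wash, as that changes the composition.

2. Dissolve the whole pellet to 100 µL in buffered 1 M NaCl, using low-binding tubes. Check that it clears, and add more salt or warm gently if needed.

3. Dilute an aliquot in the same buffer to an A260 of 0.1 to 1, and read it in a UV-transparent plate against standards of your own RNA.

4. Run another on C18, starting with 2 to 60% acetonitrile in 0.1% TFA. If the peptide elutes in the void, use HFBA instead. Calibrate against a stock of known peptide content, because counterions and water can make weighed concentrations wrong by more than your tolerance. Quantitative proton NMR of that stock is the best use of your time on the 600.

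5. Run three preps per condition if you can, and check that pellet plus supernatant matches the input.

Try a known peptide/RNA mixture first, since the two can reassociate as the salt washes away on the column. If recovery is poor, digest the RNA with nuclease before injection.

The D₂O samples can go through the same assay, but D₂O can itself shift phase boundaries. Make all six conditions in one solvent, or run one in both before comparing across the set.

If the chromatography won't cooperate, use quantitative proton NMR on pellets dissolved in salty D₂O, comparing resolved peptide side-chain and RNA base signals with a delay of five times T1. I'd skip the Q-TOF, since the two species ionise too differently for intensities to give a ratio. In negative mode, D₂O can also suppress the peptide signal while sparing the RNA, so half your samples could look falsely low in peptide.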